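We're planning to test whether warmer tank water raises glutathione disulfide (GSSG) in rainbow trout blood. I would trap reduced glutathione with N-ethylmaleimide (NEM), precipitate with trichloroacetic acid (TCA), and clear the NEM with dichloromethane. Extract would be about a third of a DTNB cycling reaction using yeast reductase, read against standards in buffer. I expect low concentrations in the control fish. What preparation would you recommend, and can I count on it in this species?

Dichloromethane with buffer standards is customary, but it can make GSSG read about twofold low. Under your assay conditions, it halves the rate of neutralized standards. Chloroform and ethyl acetate lose more, while octanol retains nearly everything.

Dilute fresh blood tenfold in hypotonic buffer and immediately block with about 2 mM NEM for two minutes. Add 5 µL of 60% TCA per 150 µL and centrifuge. Shake 150 µL of supernatant with 750 µL of octanol for two minutes, spin for 30 seconds and discard the upper layer, extracting three times altogether. Add the aqueous phase to 350 µL of 0.2 M phosphate, pH 7.4, plus 5 µL of 2 M Tris base. Process standards identically.

Is it certain to work in trout? No, though I expect it to. Its agreement with HPLC is established for human blood, and it works whether the culprit is dissolved solvent, as seems likely, or residual NEM or TCA. Spike some trout samples with GSSG and look for close to 100% recovery. Build your protocol around octanol.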